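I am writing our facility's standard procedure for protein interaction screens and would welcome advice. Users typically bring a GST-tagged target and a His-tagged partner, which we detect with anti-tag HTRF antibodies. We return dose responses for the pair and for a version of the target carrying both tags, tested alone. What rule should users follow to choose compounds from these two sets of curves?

The customary rule rejects anything active without the partner, but that can throw away real binders, because your control still contains the target. Mark such hits as pending and supply a third curve using His-tagged GST.

Adjust the dual-tagged target to give the primary assay's signal. Use His-GST at that concentration, with unchanged buffer and antibodies. Express each 665/620 nm ratio as percent inhibition between vehicle and background, and inspect donor emission for optical effects. Then give users these rules.

- If His-GST is inhibited at about the primary potency, reject the compound.
- If the dual-tagged target is inhibited and His-GST is unaffected, advance it as a possible target binder, even when its two potencies match.
- If neither control responds, advance it with its binding site unknown.

Both advancing groups need SPR or thermophoresis against target lacking GST, followed by native co-immunoprecipitation normalised to bait and a cellular activity assay. State that the second category rests on limited evidence and can include aggregators or denaturants, which is why these checks are required.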